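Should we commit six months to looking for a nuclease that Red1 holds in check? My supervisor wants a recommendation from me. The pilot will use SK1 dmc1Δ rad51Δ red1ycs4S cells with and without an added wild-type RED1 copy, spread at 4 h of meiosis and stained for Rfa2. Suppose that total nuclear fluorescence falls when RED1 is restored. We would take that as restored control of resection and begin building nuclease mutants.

That fall wouldn't justify the project by itself. Besides foci and short tracks, these cells have large Rfa2 clumps where DAPI is weak, and more of them when Red1 is scarce. Restoring Red1 might dim the nuclei just by making clumps rarer. Since rad50S cells often have clumps despite being unable to resect, I can't equate losing clumps with shortening tracts. The red1ycs4S mutant does resect further at CCT6, but our rescue needs to be shown in the DNA, as will the effect of every nuclease mutant afterward.

Here is the pilot I want.

1. I will sporulate the mutant, the complemented strain and a RED1 dmc1Δ rad51Δ reference together, saving cells for DNA at 0 h and 4 h.

2. On a CCT6 Southern blot, I will quantify the bands running above the parental fragment, which appear when long resection makes restriction sites uncuttable. With U as their signal and L as the lane total, my measure is U/L at 4 h minus U/L at 0 h.

3. I will assay break formation separately for each genotype. Adding Red1 back can change the number of breaks, which would change the amount of resected DNA even at constant tract length.

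4. I will add Zip1 staining and a matched rad50S control to the cytology. Working blind, I will determine what proportion of at least 100 Zip1-positive nuclei per strain have clumps, and list foci and tracks separately.

5. Any intensity plot will show values with the clumps included and masked out. Neither version will settle the decision, since masking has yet to be validated for resection and could discard some resected DNA.

I will recommend building the nuclease mutants if restoring RED1 reproducibly reduces long resection on the blot once break levels are taken into account, and we will use that blot as the project's readout.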